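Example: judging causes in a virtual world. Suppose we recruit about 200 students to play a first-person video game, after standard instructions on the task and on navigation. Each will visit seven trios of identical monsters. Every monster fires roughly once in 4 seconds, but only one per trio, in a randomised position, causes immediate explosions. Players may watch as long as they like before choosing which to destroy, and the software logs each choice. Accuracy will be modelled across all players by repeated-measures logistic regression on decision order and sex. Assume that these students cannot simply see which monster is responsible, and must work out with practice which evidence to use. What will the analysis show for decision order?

Let's first see how much evidence a player gets. In 20 seconds, each monster fires about five times. If we take a quarter of a second as looking immediate, the chance that one of the two innocent monsters fires just before a given explosion is roughly 12%. Repeated coincidences quickly become rare, so someone who has learned to use timing can do very well, while a guesser scores one in three.

Could accuracy hit the ceiling too soon? If almost everyone were perfect from the start, a few players adapting to the game could produce a misleading group curve. But we have assumed that these students must learn which evidence to use, so that mixture is not the expected one, and the navigation instructions reduce simple fumbling. Even if most learn within two or three trios, we still capture the rise. Individuals may improve abruptly while the average looks smooth, which affects the interpretation of its shape but not its direction.

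Do we have enough decisions? Scoring first choices gives us about 1,400, with a standard error of roughly 3.5 percentage points or less at each position in the sequence. An illustrative rise from 50% to 75% would be far larger than that noise, and randomised positions prevent players from simply learning a location.

We should therefore see a positive effect of decision order, very probably significant, with the odds of a correct choice rising most over the first few trios and then levelling off.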